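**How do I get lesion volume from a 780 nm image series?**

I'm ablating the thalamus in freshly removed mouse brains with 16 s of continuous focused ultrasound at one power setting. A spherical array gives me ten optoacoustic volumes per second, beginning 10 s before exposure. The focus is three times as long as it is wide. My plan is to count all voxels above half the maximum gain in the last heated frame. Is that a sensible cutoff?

Optoacoustic signals arise when absorbed laser pulses generate pressure, in proportion to absorption, local fluence and the Grüneisen parameter. Heating increases the last factor. Coagulation, though, increases scattering and probably lowers fluence in the core. The center can thus start fading several seconds into exposure, and your cutoff might select warm surroundings while omitting the lesion.

Look for that interrupted climb instead. Express each voxel as fractional change from its baseline median, dropping those that fall from the outset. Average in shells 0.25–0.5 mm thick, with r = √(x² + y² + (z/3)²) and z along the beam. Fit A(1 − exp(−t/τ)) over your 16 s alone, since cooling lowers the signal too. A shell counts as lesioned when a clear rise breaks off and R² is below 0.95. For your focus, V = 4πr³. Evaluating this at both edges of the outermost such shell gives a rough volume range.

Not every lab sees the same behavior, so test it and the R² threshold against stained sections, and make sure untreated regions stay level.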